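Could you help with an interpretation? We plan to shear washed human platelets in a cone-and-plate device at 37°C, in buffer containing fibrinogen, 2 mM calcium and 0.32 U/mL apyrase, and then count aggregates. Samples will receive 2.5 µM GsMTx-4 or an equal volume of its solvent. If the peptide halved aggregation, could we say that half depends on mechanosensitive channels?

A solvent effect is the usual objection, but your matched control covers it.

The weaker link is treating a drug's effect as the measure of one target. Inhibitors often reach other proteins that influence the same outcome, and the result is the net of both actions. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can even raise their output, probably by inhibiting related enzymes that consume it.

Your peptide's other target is the ATP-gated channel P2X1, whose calcium responses fall by about 40% at this dose. Apyrase keeps that channel from desensitising. Since it assists platelet activation, I would suspect that half is an overestimate. Its contribution to thrombi in flowing blood is known, but you need to test it in your device.

First verify that 1 µM NF449 eliminates the calcium response to 10 µM α,β-methylene ATP. Then add two samples per donor, NF449 alone and NF449 plus GsMTx-4, and compare them with each other. If the pair of drugs gives less aggregation, you can claim a GsMTx-4-sensitive component that is independent of P2X1.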